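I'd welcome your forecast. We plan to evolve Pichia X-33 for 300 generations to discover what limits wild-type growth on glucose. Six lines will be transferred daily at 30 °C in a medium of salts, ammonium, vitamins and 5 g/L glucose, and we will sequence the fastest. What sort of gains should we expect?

Gains will be scored against one domesticated stock, and if that stock is already impaired, mere recovery looks like improvement. Fly researchers meet this when controls die young, probably from a hidden virus, and a normal lifespan passes for longevity.

Your founder makes histidine poorly, and your medium supplies none. I suspect that early winners will relieve that shortage, which you could misread as better glucose use.

X-33 is wild type in name only, with defective His4 (C557G) and over 70 other mutations from GS115. Found your lines from the unmutagenized Y-11430 (CBS7435). If you must keep X-33, include 40 mg/L histidine in precultures, transfers and rate assays, after checking that twice that dose doesn't raise its starting rate.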